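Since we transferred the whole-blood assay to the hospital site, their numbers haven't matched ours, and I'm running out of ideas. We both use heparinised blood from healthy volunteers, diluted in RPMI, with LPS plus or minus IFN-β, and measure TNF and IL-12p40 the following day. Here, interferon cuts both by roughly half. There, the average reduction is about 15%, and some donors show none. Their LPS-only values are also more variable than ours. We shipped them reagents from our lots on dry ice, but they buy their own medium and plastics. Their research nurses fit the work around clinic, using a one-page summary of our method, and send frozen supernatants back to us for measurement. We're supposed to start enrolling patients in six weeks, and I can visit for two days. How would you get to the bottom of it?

My best bet is timing. Around a clinic, blood may wait hours before stimulation, making LPS responses variable, and IFN-β may go in after LPS, too late to suppress much early TNF. Next is loss of IFN-β through refreezing or dilution in protein-free medium. Third is their medium or plastics, including collection tubes, since endotoxin contamination would start the response early. Settled blood and inconsistent incubation could add scatter.

Before visiting, compare their summary with your full method for steps you take for granted. Ask for draw, addition and harvest times, and have some of their IFN-β and consumables sent back for testing. Measure CXCL10 in existing supernatants, ideally from IFN-only wells because LPS also induces it. Weak induction suggests too little active interferon or deteriorated blood, while TNF in unstimulated wells suggests contamination.

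On day one, watch a nurse do a normal run without correcting anything, while you run the same blood promptly by your method. In your run, also swap in their IFN-β, medium and plastics one at a time against supplies you bring, and include blood held for their longest usual delay. Use two or three donors, with unstimulated and IFN-only controls. If only the nurse's run fails, it is handling; if a swap reproduces the failure, you have your cause. If everything fails, check the incubator.

On day two, harvest and have the nurses practise a simplified method. I would supply frozen, single-use tubes containing medium alone, LPS, IFN-β or both, with carrier protein, so they only add well-mixed blood. Validate these at home first, particularly if you normally pretreat with interferon. Specify stimulation within an hour or two of collection and a fixed harvest window, with times recorded.

Before enrolment, run five or six healthy donors against agreed criteria, such as suppression within 15 percentage points of yours. If clinic makes the timing impossible, use a dedicated operator, or courier blood to you within a validated delay.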